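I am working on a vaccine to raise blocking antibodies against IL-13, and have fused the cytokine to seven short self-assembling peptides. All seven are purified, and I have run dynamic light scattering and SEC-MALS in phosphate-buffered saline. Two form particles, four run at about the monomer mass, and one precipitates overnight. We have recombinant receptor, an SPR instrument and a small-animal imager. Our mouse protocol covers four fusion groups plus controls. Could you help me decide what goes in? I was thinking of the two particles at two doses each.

A shortlist containing only the particles would count four constructs as failures without good reason. A fusion can look monomeric by both of your methods and still be much more immunogenic than unfused antigen. Weak oligomers might form in crowded tissue, or the peptide might engage antigen-presenting cells, though neither explanation is proven. Use your four groups for four different fusions.

1. Remove the construct that precipitates, and any with poor purity, inadequate yield or lost receptor binding. Record size without setting a minimum, and keep the monomer fractions.

2. Immobilize the receptor on an SPR chip. Inject each fusion and unfused IL-13 at equal molarity, say 200 nM for two minutes, and follow dissociation for fifteen minutes. Plot ln(R/R0) against time, where R is the response and R0 its value as dissociation starts. For simple binding, the slope is −koff. Run about six replicates, since a real difference may barely exceed the scatter. Slower dissociation or a stronger receptor ELISA signal counts in a fusion's favor, but neither is required.

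3. If you can spare a few mice, inject comparably dye-labeled fusion and unfused IL-13 into opposite footpads. Image the popliteal nodes for at least 72 hours and compare sides within each mouse. A fusion that trails after one day can lead after three.

4. Fill the groups using those hints, prior evidence that each peptide assembles, and variety of peptide type. I would include at least two apparent monomers. Settle ties in favor of small or shielded scaffolds, which tend to attract fewer antibodies to themselves.

5. Immunize alongside unfused IL-13 with identical domain boundaries, dose and adjuvant. Measure neutralization, IL-13 titers and anti-scaffold titers, and choose on those results. Then check whether any screen anticipated them.

The evidence here is narrow, so treat dissociation and retention as hints with no established cutoffs. Require particles only if your product specification or epitopes depend on them.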